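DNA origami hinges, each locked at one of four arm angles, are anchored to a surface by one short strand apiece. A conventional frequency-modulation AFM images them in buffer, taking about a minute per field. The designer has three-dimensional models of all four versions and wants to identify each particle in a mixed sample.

Let R(s,q) be the image of shape s in pose q. Rows are acquired successively while the particle wanders, so

row j = row j of R(s, q + δⱼ) + noise.

Static matching sets every δⱼ to zero. It can therefore explain displaced edges by changing s, however well tip and tilt are constrained.

Accordingly, draw random δⱼ large enough to reproduce your outlines, assemble images rowwise, and train a network to recover s and R(s,q). Fit q last, against the recovered image, with s fixed. This instrument needs its own validation, starting with independent distorted simulations.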